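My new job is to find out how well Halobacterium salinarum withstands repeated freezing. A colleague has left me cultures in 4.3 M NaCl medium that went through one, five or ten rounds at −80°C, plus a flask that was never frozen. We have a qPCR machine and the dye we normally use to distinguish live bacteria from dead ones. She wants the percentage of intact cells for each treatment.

These readings arise when propidium monoazide enters broken cells and, under light, modifies their DNA so that it amplifies later. That delay is ΔCt. Here, salt will blunt the dye and the S-layer probably impedes it, making freezing look gentler than it is.

I cannot just add water without risking lysis. The cells do tolerate 2 M NaCl with 15% sucrose and 25 mM KCl, so I will resuspend them in that. Ten minutes in 5 mM EDTA should take the S-layer apart without costing live signal. I will look for spheres in the unfrozen control.

I also need a product near 580 bp. Dead cells should then lag by upwards of 10 cycles, whereas I would expect about 3 at 100 bp, or 6 if I left out EDTA.

Paired portions, with and without 50 µM dye, will sit dark for 10 minutes, then under blue LEDs on ice for 40, before water lysis and qPCR. The percentage intact is roughly 100 × 2^−(ΔCt − unfrozen ΔCt).

Only one strain backs this recipe, so I will include heat-killed controls and compare with live/dead microscopy on unprocessed aliquots.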